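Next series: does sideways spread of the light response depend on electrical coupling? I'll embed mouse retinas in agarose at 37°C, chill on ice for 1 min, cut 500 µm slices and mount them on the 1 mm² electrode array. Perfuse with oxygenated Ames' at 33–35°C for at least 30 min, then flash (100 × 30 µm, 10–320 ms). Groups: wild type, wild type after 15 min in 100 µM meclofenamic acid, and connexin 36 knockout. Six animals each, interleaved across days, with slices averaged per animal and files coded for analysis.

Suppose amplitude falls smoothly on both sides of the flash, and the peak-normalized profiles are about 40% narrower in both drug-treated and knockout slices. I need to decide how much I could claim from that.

The smooth decline on both sides of the flash is the telling detail. Damage or poor contact could shorten a profile, but would usually leave gaps, abrupt edges or lopsidedness, while uniform signal loss drops out on peak normalization. To mimic this result, silent tissue would have to flank the flash symmetrically in both test groups while sparing controls. That is implausible with identical preparation, six animals per group, interleaving and coded analysis.

The drug and knockout also complement each other, since off-target actions and developmental changes are unlikely to produce the same narrowing. I could claim that electrical coupling involving connexin 36 contributes substantially to lateral spread, with profiles about 40% narrower when it is disrupted.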